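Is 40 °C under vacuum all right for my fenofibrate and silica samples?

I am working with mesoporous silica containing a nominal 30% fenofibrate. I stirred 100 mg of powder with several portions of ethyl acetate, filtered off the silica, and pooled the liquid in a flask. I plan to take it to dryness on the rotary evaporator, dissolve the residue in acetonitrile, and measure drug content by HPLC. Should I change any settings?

Evaporate at 40 °C under vacuum as planned, and make sure that the whole residue redissolves afterwards. Complete recovery is what your assay depends on.

Those settings do cause trouble when you are loading fenofibrate into silica for fast release. There, the cool solution probably saturates before the drug has been adsorbed, so some crystallizes and release suffers. For that job, you would boil the solvent at atmospheric pressure in a vented system and save the vacuum for final drying, before trying other solvents or a lower loading.

You, however, have filtered off the silica. There are no pores in your flask for the drug to enter, and any crystals will vanish in the acetonitrile. Their formation cannot affect the HPLC response once they have dissolved.

Lower the pressure gradually to avoid bumping, rinse the flask walls several times into a volumetric flask, and make up to the mark. Dilute into your calibration range. Extracting the filtered silica once more will tell you whether you left any drug behind.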